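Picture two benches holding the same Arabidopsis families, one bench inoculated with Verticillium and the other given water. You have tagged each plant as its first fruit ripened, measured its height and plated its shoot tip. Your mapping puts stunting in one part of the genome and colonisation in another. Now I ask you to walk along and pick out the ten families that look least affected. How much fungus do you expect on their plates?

Most of you will say less than average. Those who remember the map will say about average. Yet the answer can be more than average, because these families develop at different speeds.

The fungus begins invading the shoot around flowering, and slow families can end up less colonised. Those same families can also lose more of their height. So your ten handsome families may be mostly fast ones, with plenty of fungus inside. Separate loci do nothing to rule that out.

Here is how you work it out. Take days to maturity from the water bench, because infection hurries slow families along. Correlate that with relative height, meaning inoculated height over control height. Then correlate it with colonisation at first ripe fruit. Now multiply. If each correlation is a little beyond minus a half, you get about plus 0.3. That is a loose trend, but enough to nudge your selection towards susceptibility, so select for each trait separately.

The evidence for this direction is limited, and in Brassica crops worse symptoms can go with more fungus. Always calculate those two correlations for your own plants.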